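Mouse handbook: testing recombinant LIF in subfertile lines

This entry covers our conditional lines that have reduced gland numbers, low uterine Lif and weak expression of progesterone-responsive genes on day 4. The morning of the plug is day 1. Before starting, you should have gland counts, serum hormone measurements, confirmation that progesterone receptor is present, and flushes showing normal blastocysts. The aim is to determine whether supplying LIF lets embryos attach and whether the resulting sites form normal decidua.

The usual protocol gives LIF on day 4 to mimic the natural pulse, but this assumes that priming is complete. These lines may become receptive later, making a rescuable defect look permanent.

1. Locate the receptive day. Measure Ihh, Hdc, Fst and Ltf in day 4 and day 5 mutants and day 4 controls. Recovery of the first three, with falling Ltf, indicates a delay that serum hormones and receptor staining can miss. Repeat this for every line and background, because the schedule below derives from one mutant. Without recovery, later dosing is unlikely to work.

2. Dose when mutants best match receptive controls. This choice matters most, because unprimed tissue will not support attachment. For a one-day delay, inject 50 µg LIF intraperitoneally at 09:00 on day 5.

3. Give other mutants vehicle and collect them on the same day, since some implant without help. If protein permits, include day 4 dosing to show that timing explains the difference.

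4. Give blue dye and collect on day 6. Stain for COX2 around embryos to verify that the bands represent attachment.

5. Evaluate decidua in a separate cohort. Pair day 7 rescued mutants with day 6 controls so that the sites are equally old. Examine Bmp2, Wnt4 and the normally avascular primary decidual zone, because normal site counts can conceal low marker expression and invading vessels.

6. If decidua are defective, induce diapause in both genotypes, which holds the embryos dormant while progesterone acts for longer. Ovariectomize on the morning of day 4 under the approved surgical protocol. Inject 2 mg progesterone subcutaneously each day from day 5 until collection.

7. On day 9, trigger implantation with 25 ng estradiol subcutaneously plus 50 µg LIF. Score attachment on day 10 and decidualization on days 11 and 13. Recovery to control levels supports insufficient priming as the cause of the decidual defect. It does not show that the pregnancy can reach term.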